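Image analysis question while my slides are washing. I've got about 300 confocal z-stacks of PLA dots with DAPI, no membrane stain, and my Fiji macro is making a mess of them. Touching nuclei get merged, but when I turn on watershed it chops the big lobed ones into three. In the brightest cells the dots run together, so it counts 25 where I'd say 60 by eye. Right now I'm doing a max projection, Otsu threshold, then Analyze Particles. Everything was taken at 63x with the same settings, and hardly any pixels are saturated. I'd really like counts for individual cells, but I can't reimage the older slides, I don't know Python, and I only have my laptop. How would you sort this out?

I'd stay in Fiji, using StarDist for nuclei and Find Maxima for dots. Both run on a laptop without Python.

1. Keep the max projections and run StarDist's fluorescent nuclei model on DAPI (enable the StarDist and CSBDeep update sites, plus TensorFlow if needed). Downscale until nuclei are roughly 30 to 40 pixels across, which reduces splitting, then resize the labels without interpolation. If lobes still split, try Cellpose's graphical interface.
2. Expand the labels with MorphoLibJ's Dilate Labels (IJPB-plugins site), starting at 5 to 10 µm, converted to pixels. Exclude edge cells, and report these territories as approximate cell boundaries.
3. Blur the PLA channel with a sigma of about one pixel, then run Find Maxima with Single Points output. This separates touching dots and avoids Otsu's shifting threshold. Choose one prominence using negative controls and bright cells.
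4. Measure each territory's raw integrated density on the points image and divide by 255 for its count.
5. Check about twenty cells by eye across conditions, then batch with fixed settings and save overlays.

If bright cells still undercount, projection may be stacking dots, so try RS-FISH on the original stacks. Where dots are unresolvable even in 3D, report background-subtracted intensity per cell for all conditions, which your matched, largely unsaturated images allow.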